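When does a signal stop vouching for its source? In PET scans of injected cells, it stops when they die: their radioactive metal escapes, accumulates in the skeleton and suggests that cells have settled there.

In roots, mCherry meant to stay in one cell's internal membranes partly ends up free and enters adjacent cells, mimicking gene activity there. Both labels remain visible where their sources are absent.

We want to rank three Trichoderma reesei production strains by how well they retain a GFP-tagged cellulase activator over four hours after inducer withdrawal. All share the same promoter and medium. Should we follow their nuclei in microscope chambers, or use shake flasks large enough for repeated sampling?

GFP is our equivalent of the escaped metal or dye protein, except that it need not travel to mislead. It can withstand the activator's destruction and apparently stays nuclear here, leaving the cytoplasm dark. A strain that rapidly loses its activator could therefore rank first. Choose flasks, which supply material for telling intact fusion from remnants.

1. At withdrawal and hourly afterwards, image a sample and immediately freeze biomass.
2. Extract cold with protease inhibitors, including an untagged strain as a control.
3. Run an anti-GFP Western blot at about 20 µg per lane, resolving full-length fusion from 27 kDa GFP.
4. Rank strains by their unsaturated, loading-normalized full-length bands, each relative to its starting value.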